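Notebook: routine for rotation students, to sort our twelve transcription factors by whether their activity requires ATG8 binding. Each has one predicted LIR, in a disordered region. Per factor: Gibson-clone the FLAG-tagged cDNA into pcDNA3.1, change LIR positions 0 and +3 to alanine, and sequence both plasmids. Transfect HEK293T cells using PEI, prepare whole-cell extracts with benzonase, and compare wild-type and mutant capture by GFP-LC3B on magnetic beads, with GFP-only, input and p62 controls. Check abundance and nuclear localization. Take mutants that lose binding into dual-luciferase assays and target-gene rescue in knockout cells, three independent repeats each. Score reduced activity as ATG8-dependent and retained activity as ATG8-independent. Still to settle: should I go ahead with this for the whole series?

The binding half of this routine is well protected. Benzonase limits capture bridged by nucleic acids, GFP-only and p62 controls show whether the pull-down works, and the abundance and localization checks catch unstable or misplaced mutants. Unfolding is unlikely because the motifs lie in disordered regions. That protection extends only to LC3B, however. Does losing one bait mean losing ATG8 binding altogether? There are six paralogs, whose docking surfaces differ and which can also contact residues flanking the LIR core. Two alanines often suffice, but they leave those flanks intact, so a mutant could drop below detection with LC3B while still holding another paralog. If that partner supports transcription, luciferase and rescue would both look normal, and a dependent factor would be scored as independent. Nothing in the routine would expose the error, and twelve uncharacterized motifs give it repeated chances to occur.

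The routine needs two changes before the series starts. Alongside each double-alanine mutant, build a deletion of about ten residues covering the core and its C-terminal flank. Then test wild type and both mutants against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Score retained activity as independent only when binding to every partner is strongly reduced, and treat lost activity as provisional dependence, since a mutation can damage other functions.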